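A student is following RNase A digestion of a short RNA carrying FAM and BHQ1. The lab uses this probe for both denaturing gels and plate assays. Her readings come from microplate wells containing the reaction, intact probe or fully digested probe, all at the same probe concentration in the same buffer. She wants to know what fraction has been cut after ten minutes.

**1. When does a solution calibration mislead?**

It misleads when applied to denaturing gel bands. BHQ1 can lose most of its quenching during electrophoresis, probably through chemical modification, so solution factors can greatly underestimate cleavage.

**2. Does that affect her readings?**

No. Her sample and standards were all read in wells, without electrophoresis, so the usual calibration holds.

**3. What should she calculate?**

The fraction cut is (F − Fintact)/(Fdigested − Fintact), where F is the reaction's fluorescence at ten minutes and the other terms are the standards' readings.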